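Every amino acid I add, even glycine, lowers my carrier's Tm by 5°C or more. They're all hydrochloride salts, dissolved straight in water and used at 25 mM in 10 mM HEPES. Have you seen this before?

This is a well-known trap, and it's almost certainly pH. The hydrochloride of a neutral amino acid such as glycine carries a full equivalent of acid. You're adding 25 mM of that to a buffer that, near pH 7.5, has only about 5 mM HEPES base to absorb it, so the sample could end up around pH 3. That would readily destabilise a carrier.

To confirm it, make up a millilitre of the assay mix with glycine hydrochloride but no protein, and measure the pH. Then fix it as follows:

- Use the free amino acids where you can, or titrate your stocks to the assay pH with NaOH before making them up to volume. Stocks of 100 to 250 mM suit most, although tyrosine is far too insoluble. Free aspartic and glutamic acids still need neutralising, and free lysine and arginine need acid.
- Raise the HEPES to 50 mM, and check the final pH. Extra buffer alone won't cope well enough with 25 mM acid.
- Match the salt in your blanks. Neutralising 25 mM glycine hydrochloride leaves about 25 mM NaCl, which can move the Tm by itself.

For the next melt, compare buffer alone, buffer plus 25 mM NaCl, the old glycine stock and neutralised glycine. If the drop disappears with neutralisation, you have your answer. I'd discard the current shifts and repeat the set, since the acid could have hidden real stabilisation.

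Lysine and arginine monohydrochlorides are much less acidic and should barely move the pH, so check whether yours are the mono or dihydrochlorides. If a drop persists at the correct pH, compare it with the NaCl control and titrate from 1 to 25 mM. A matching drop with NaCl means the protein is sensitive to salt, and you should hold ionic strength constant across the screen. Also check that none of the bottles is an ester hydrochloride, which is an easy ordering mistake.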